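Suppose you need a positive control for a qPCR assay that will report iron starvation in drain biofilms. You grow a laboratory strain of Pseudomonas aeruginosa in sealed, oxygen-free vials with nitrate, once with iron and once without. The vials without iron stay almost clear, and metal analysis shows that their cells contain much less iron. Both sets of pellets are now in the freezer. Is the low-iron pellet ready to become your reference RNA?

It probably is not, because stunted, iron-poor cells need not be mounting a starvation response. When this organism respires nitrate, leaving out iron nearly stops growth yet hardly raises PrrF or pvdS. Make your reference differently. Keep 5 µM Fe(II) in the medium, supply 1 mM calcium for tight binding, and add 10 µM calprotectin, a protein that captures Fe(II). Expect growth, with both transcripts up tens of times by eight hours. Laboratories disagree on this, so before banking RNA, verify rising viable counts and induction over a buffer-only control.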